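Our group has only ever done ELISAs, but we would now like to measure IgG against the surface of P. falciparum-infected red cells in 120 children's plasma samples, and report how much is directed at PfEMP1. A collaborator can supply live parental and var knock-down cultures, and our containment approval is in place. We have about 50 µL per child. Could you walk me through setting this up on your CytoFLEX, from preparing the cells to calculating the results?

Treat it as an ELISA on live cells, testing both lines side by side. Pilot with immune and naive pools to titrate plasma and secondary first.

1. Sorbitol-synchronise both lines and use matched trophozoites at 3 to 5% parasitaemia, grown in group O cells.
2. Knock-downs can retain PfEMP1, so strip one knock-down aliquot with 10 µg/mL TPCK-treated trypsin in PBS (15 minutes, 37 °C), add inhibitor and wash. High doses also remove other antigens, including RIFINs. Mock-treat the remaining knock-down and parental cells. Suspend all at 0.2% haematocrit in PBS with 0.1% casein.
3. In U-bottom plates, add 2.5 µL plasma to 22.5 µL cells for 30 minutes at room temperature. Duplicates on three preparations use 15 µL per child. Include no-plasma wells, naive donors and an immune pool on every plate.
4. Wash three times (500 g, 2 minutes). Add Alexa Fluor 647 anti-human IgG (about 1:500) and SYBR Green I (1:10,000) for 30 minutes in the dark, then wash three times.
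5. Read in the FITC and APC channels (red laser required). Gate singlet red cells and collect at least 2,000 SYBR-bright trophozoites.
6. Subtract the uninfected APC median from the infected median in each well. Call samples positive above the naive mean plus three standard deviations.
7. For parental-positive samples only, subtract each preparation's naive mean, then express parental minus trypsinised knock-down as a percentage of parental.

Report this as estimated PfEMP1-directed IgG, with the mock knock-down calculation as a minimum, since even mild trypsin may remove other targets. Some PfEMP1 variants resist trypsin, so ask your collaborator for a PfEMP1 antibody to check removal. If signals are weak, use rabbit anti-human IgG followed by labelled anti-rabbit.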